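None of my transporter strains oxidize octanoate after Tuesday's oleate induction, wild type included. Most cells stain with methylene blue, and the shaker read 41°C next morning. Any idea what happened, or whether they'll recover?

The shaker overheated and almost certainly killed most of them. A night at around 41°C on oleate is enough to explain both the staining and the inactive wild type. Survivors may regrow, but won't give trustworthy rates, so start again.

1. Check the setpoint and fan, then run the shaker overnight with a logging thermometer in a flask of water. Uncooled shakers can overheat in warm rooms, so borrow another if it drifts.
2. Restart from frozen stocks or plates kept elsewhere, and induce in fresh medium at 28 to 30°C. If you're testing ATP import by ABCD2 or ABCD3, use 2% ethanol without oleate or Tween 80, since oleoyl-CoA appears to compete with ATP for those transporters.
3. Before using tracer, check that roughly 90% of cells remain unstained.

If they die at the correct temperature too, remake the oleate medium from fresh stock and check its concentration and pH.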